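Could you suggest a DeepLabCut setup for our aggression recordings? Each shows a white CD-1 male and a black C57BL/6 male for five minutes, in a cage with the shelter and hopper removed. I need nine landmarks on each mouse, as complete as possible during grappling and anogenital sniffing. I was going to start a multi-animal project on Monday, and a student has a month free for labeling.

Start a single-animal project (`multianimal=False`) and let coat color carry identity. List eighteen body parts, such as `white_nose`, `black_nose` and `white_tailbase`, and label both males in each frame, with plenty of grappling.

Multi-animal mode loses points when it has to sort tangled bodies, and a month of labeling would barely change that. Single-animal mode returns all eighteen every time, so it can recover more correct ones during contact.

The evidence is modest, so check on held-out fights what fraction of all your hand-labeled points it gets right.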